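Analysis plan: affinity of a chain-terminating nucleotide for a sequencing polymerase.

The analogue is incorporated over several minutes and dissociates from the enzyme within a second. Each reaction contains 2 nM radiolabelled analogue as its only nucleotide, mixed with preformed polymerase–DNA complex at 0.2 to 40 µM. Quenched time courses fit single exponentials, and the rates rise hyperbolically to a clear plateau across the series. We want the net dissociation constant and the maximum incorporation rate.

We will take the net Kd from the midpoint of the rate curve.

That reading can mislead when nucleotide is the reagent raised to high concentration. A second molecule may then bind weakly and accelerate chemistry, pushing the midpoint above the net Kd despite a convincing fit. Here the polymerase–DNA complex is varied, and it always outnumbers the nucleotide at least a hundredfold. Essentially no complex can carry two nucleotides. Release is also much faster than incorporation, so binding equilibrates before reaction, and the standard analysis applies without a separate binding study.

1. Fit each time course to product = A(1 − exp(−kobs × t)), where A is the amplitude.
2. Fit kobs = kpol[ED]/(Kd + [ED]), where [ED] is the concentration of active polymerase–DNA complex. Its large excess lets us treat total and free concentrations as equal.
3. Inspect the residuals and calculate confidence intervals for both parameters.

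We will report kpol and the net Kd, stating the primer and buffer. This Kd includes any enzyme closure that follows initial binding.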